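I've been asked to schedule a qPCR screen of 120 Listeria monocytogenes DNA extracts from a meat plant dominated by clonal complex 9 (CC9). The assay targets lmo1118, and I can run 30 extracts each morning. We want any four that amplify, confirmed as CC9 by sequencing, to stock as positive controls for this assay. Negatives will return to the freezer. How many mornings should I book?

I'm sorting by one recognition feature, which hides any variant that lacks it. A mass spectrometry search likewise overlooks RNA-linked peptides if their RNA remnant isn't on its list. Here, near-identical CC9 isolates can differ in carrying lmo1118, so in a source trace, dropping negatives could lose real matches.

But that does harm only if the missed isolates bear on the question. I need any four that amplify, and a CC9 extract without the gene would be useless as this control. Some may well go back in the freezer, at no cost to the job.

I'll book up to four mornings, stop once I have four clear positives, and send those for confirmation. The negatives need no further typing.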